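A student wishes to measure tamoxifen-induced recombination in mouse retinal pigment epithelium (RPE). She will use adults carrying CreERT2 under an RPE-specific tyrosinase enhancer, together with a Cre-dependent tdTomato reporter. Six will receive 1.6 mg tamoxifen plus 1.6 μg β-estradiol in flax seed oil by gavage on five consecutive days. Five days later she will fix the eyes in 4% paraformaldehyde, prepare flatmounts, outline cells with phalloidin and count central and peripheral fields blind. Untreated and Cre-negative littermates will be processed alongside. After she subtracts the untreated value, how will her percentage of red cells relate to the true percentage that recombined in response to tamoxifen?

Let's start with what makes a cell red. Cre removes the stop cassette permanently, and tdTomato then accumulates. Adult RPE barely divides, so labelled cells won't expand appreciably, and five days after the last dose is enough for most to become bright. Melanin absorbs some light and RPE has its own autofluorescence, but to distort our count these would have to blur the distinction between positive and negative cells. With such a bright reporter, which survives paraformaldehyde, and Cre-negative eyes to set the threshold, that is unlikely.

Next we can ask whether the untreated animals give us the right background. They lack the estradiol as well as the tamoxifen, but the ERT2 domain is engineered to respond very poorly to estradiol, and the dose is a thousandth of the tamoxifen dose. It should contribute essentially nothing directly. The littermates therefore give a fair estimate of spontaneous recombination, provided they are caged separately so that they don't pick up tamoxifen.

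Now let's look at the subtraction itself. If T is the red fraction after treatment and U is the untreated fraction, T minus U is the fraction of all cells newly labelled. If we want the fraction of previously unrecombined cells that responded, we divide by one minus U. With illustrative values of 60% and 2%, we get 58% and 59.2%. The distinction matters only if leak is substantial, and her controls will show that directly.

So we expect her corrected percentage to match the true percentage of cells that underwent tamoxifen-induced reporter recombination closely, perhaps falling slightly short through a few dim cells. She should report central and peripheral values separately, or weight them by cell number for a whole-eye figure. The result applies to this reporter, since another floxed allele may recombine with a different efficiency.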